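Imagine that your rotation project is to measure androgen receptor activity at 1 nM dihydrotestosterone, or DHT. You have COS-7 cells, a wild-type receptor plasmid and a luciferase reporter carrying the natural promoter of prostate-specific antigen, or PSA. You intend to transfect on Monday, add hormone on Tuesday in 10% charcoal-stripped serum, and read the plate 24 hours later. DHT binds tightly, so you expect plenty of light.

Tight binding doesn't tell you the dose at which a promoter turns on. In COS-7 cells treated this way, the PSA reporter is almost silent at 1 nM, although 10 nM induces it strongly. Treat those doses as equivalent and you can overestimate induction tenfold or more.

For your project, use GRE2-TATA-Luc, a construct with two hormone response elements. In the same cells it gives around 25-fold induction at 1 nM, dropping to about twofold at 0.1 nM. Make your first plate a comparison of the two reporters, each with vehicle and 0.1, 1 and 10 nM DHT. Divide each signal by its own vehicle value, and look at those vehicle values too, because high background can hide induction.

There's a question at the back. "Can I count on the new plasmid working for me?"

No, you can't be certain. It works in this system, but labs don't all get the same results, which is why that plate comes first. If it shows a clear rise at 1 nM, run the project on GRE2-TATA-Luc.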